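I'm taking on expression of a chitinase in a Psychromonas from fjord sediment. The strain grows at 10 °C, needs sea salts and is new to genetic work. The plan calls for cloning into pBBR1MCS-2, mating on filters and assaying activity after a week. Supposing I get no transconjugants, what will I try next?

The vector has been chosen on its performance in other bacteria. Yet each host has to support a plasmid's replication for itself, and DNA that enters without being copied leaves no more colonies than DNA that never entered.

I could lose months tuning cold matings when the fault lies with the pBBR1 origin. That's only a suspicion in Psychromonas, but this vector can fail in Psychrobacter, probably at replication, and a native replication module can rescue it. Even there results vary between groups, and it sometimes works unaltered.

So I'll check before cloning. I'll look for a Psychromonas plasmid, move its replication gene, promoter and origin into the backbone, and mate the empty modified and plain versions in parallel. Colonies from only the modified one would implicate replication. If both fail, I'll test the donors on a permissive host. The chitinase waits until I have a vector that comes back out intact and survives a week without selection.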